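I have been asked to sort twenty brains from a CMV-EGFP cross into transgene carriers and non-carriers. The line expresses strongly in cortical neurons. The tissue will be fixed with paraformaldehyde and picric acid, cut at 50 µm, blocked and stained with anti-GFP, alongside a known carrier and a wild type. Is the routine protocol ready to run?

I pause at scoring negatives by antibody in fixed tissue, because a protein can be present with its binding site out of reach. With this fixative, astrocytes that express GFP can stain faintly while neurons shine, probably owing to masking. Mapping cell types would call for comparing heat-treated sections with untreated ones.

To mislead me, though, the effect would have to make a whole carrier brain look blank. I need only one yes or no per animal, and this line's neurons stain strongly by the routine method. I could miss every astrocyte and still put each brain in the right group.

The plan is ready. I'll block and stain as usual, without heating, compare each cortex with the two reference brains, and record those with clearly labelled neurons as carriers.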